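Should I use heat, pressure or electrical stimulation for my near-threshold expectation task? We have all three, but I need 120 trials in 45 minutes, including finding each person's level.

Use electrical stimulation. After setup and calibration you'll have about 15 seconds per trial at most, and electrical pulses are brief, precisely timed and adjustable in fine steps. Near-threshold heat usually needs 20 to 30 seconds per trial plus changes of site, while pressure is slow to ramp and leaves tissue tender.

I'd allow 5 minutes for electrodes and instructions, 8 for calibration, and 24 for four blocks of 30 trials averaging 12 seconds each. That leaves 8 minutes for breaks, rechecks and overruns. Each trial could have a 1 second cue, a jittered wait of 2 to 4 seconds, the pulse, 3 seconds to respond and about 5 seconds of rest.

Start with single 1 to 2 ms pulses from a constant-current stimulator, through electrodes on the inner forearm, placed away from spots that cause twitching or tingling in the fingers. Ascend from below detection in steps of about 0.1 to 0.2 mA, enlarging them if progress is slow. Then run a one-up, one-down staircase for 30 to 40 trials with steps of about 5%, averaging the last six reversals. Ask "painful or not?" for pain threshold, or "felt or not?" for detection, and use the task's unpredictable timing. Letting people adjust the current themselves is quicker, but a self-set pain threshold can hurt on most task trials, probably because self-triggered pulses feel weaker. If you take that shortcut, aim below threshold and pilot how much lower you need to go.

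Your main difficulty will be drift, usually habituation. Give a few familiarisation pulses first, balance the cues within each block, and include about six neutral-cue trials per block. Adjust the current only between blocks, by a preset rule based on those trials, and keep it identical across cues so you don't cancel the expectation effect. Pilot five people to check that neutral trials stay at roughly 30 to 70% yes responses.

Heat is better if you need more selective nociceptor activation, because ordinary electrodes also excite touch fibres, but plan on 60 to 70 trials or two sessions. Choose pressure only if deep tissue pain is the question and your device is computer controlled.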